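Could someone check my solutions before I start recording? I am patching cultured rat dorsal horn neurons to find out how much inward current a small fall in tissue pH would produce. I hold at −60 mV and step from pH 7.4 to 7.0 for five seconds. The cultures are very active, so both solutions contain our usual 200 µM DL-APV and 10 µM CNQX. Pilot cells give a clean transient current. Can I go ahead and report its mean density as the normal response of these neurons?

**Best answer:** Replace the DL-APV first. Your transient probably involves acid-sensing ion channel 1a (ASIC1a). DL-APV, also called DL-AP5, is commonly treated as diluted D-AP5, but its L-isomer directly potentiates this channel near pH 7.0. Glutamate, aspartate, NMDA and AMPA do too. You are working where a small gain in proton sensitivity gives much more current, so a perfectly clean trace could overstate the normal response.

1. Put 50 µM pure D-AP5 and 10 µM NBQX in both solutions. Add 10 µM LY341495 if you need metabotropic blockade. Just diluting the racemate is unsafe, because lower doses cannot be assumed inert. Avoid CGS19755, which also blocks glutamate's action on ASIC1a.
2. Adjust pH after adding drugs, matching corresponding solutions within 0.02 units. An error of 0.1 can imitate the entire potentiation.
3. Leave more than a minute between steps so that the channels recover.
4. If you want to keep CNQX, test it on the same steps with and without glutamate, ideally in cells that express ASIC1a but lack glutamate receptors.
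5. Confirm that ASIC blockade removes your current.
6. Before using the pilot data, compare D-AP5 with your old dose of racemate in the same cells, including a washout. This check is worthwhile because the evidence is limited and may not transfer exactly to rat spinal neurons. Do it at pH 7.0, since saturation hides the effect on the peak at pH 6.0.

If you later move to oxygen-glucose deprivation, the right isomer may not be enough. Even the three blockers in step 1 can together raise extracellular glutamate and worsen ASIC-dependent death. Measure glutamate in the medium, and run vehicle and blocker groups with and without ASIC1a inhibition before interpreting any failure to protect.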